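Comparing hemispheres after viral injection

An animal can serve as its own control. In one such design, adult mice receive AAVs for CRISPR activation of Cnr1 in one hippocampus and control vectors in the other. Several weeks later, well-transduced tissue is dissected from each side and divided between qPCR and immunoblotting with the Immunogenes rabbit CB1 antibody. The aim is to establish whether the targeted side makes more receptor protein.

A band can vanish when its gene is deleted and yet stay constant when that gene is activated. With this antibody, the prominent ~33 kDa band changes little after Cnr1 activation, whereas the minor ~45 kDa band responds. Expect about two- to fivefold in cultured neurons and nearer twofold in hippocampal tissue.

Reading the prominent band therefore misses the effect, and pooling nearly erases it. If a band carrying one fifth of the signal doubles, the total gains only 20%.

Specify the ~45 kDa band as the endpoint in advance. Use a tissue lysate dilution series to select linear exposures for each band. Divide every loading-corrected value by the same band's mean in control hemispheres, then compare sides within each mouse. Show both bands under their apparent masses, since neither has been identified.

Transcript levels should agree in direction, though not necessarily in size. Stronger agonist-induced suppression of transmission in slices offers independent confirmation. Support for this selectivity is limited and varies among laboratories, so check it in pilot animals first.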